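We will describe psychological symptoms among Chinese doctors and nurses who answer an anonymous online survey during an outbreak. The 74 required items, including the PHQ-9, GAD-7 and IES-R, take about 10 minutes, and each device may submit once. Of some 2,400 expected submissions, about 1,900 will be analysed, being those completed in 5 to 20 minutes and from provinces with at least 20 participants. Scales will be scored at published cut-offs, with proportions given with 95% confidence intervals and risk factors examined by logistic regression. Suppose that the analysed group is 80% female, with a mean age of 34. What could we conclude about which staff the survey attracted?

I picture a nurse opening the link during a break. She has roughly eight seconds per item if she is to finish in ten minutes. If she is called to a patient, the clock presumably keeps running and she may be excluded. An older colleague reading carefully might also overrun, while a quick young one finishes too soon. The survey attracted all three, yet none reaches the analysed group.

Could that filtering, together with the province rule, have created the young, female profile? About 500 of 2,400 submissions are lost. The retained group contains about 1,520 women, so even if every excluded person were male, submissions would still be 63% female. If a more plausible 70% of those excluded were women, the total would be 78%. If they averaged five years older, the overall mean would rise only to 35, and they would need to average about 63 to bring it to 40. The filters are therefore unlikely to change the broad picture, and tabulating all submissions would give the exact figures.

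I also wonder about the exhausted doctor who never opens the link or abandons it halfway. Without knowing who received it, I cannot compare willingness to respond. Chinese nurses are overwhelmingly female and relatively young, so this profile could largely reflect the workforce.

I would conclude that those who responded were mostly women, with an average age in the mid-thirties, reporting 80% and 34 years specifically for the analysed group. Claiming that the survey disproportionately appealed to such staff would require workforce figures, separately for doctors and nurses.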